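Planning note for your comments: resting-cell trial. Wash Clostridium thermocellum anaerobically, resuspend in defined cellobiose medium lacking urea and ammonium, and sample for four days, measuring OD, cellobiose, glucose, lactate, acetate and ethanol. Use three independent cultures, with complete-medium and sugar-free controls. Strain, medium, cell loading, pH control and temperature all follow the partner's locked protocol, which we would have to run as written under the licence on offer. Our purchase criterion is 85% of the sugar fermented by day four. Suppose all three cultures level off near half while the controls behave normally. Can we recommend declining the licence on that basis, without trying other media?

What does this trial have to decide? I read it as a test of whether the licensed process meets your criterion. That is narrower than asking what resting C. thermocellum can do.

Could the medium itself cause a plateau? Yes, I think it could. Cells deprived of nitrogen cannot readily replace enzymes, and fermentation may fade once growth stops. Another way of arresting growth might give better conversion. Would that change the purchase? No. The medium is locked, so you could not use the improvement under this licence. The same holds for cell loading, temperature and pH control.

Could your handling produce a false failure? I think first of oxygen exposure during washing. But a complete-medium control from the same washed cells argues against serious damage. Growth could hide mild injury in that control. Still, three independent suspensions that ferment half their sugar and stop at a similar point look more like a process limit than an accident.

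Could the measurements mislead me? Cellobiose can disappear while glucose accumulates, so its loss can overstate fermentation. You measure both, which covers that. Carbon can also go into stored material or unmeasured products. But if about half the sugar remains in the broth, those routes cannot rescue the result. The sugar-free control accounts for products from reserves and carryover.

Is the gap small enough to be noise or slow progress? I doubt it. Half is about 35 percentage points short, all three cultures agree, and the curves have flattened. Any later recovery would also miss your deadline.

So yes, on that result I would confidently recommend declining without trying other media. The finding would be that the protocol, run as written, does not ferment 85% of the sugar by day four.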